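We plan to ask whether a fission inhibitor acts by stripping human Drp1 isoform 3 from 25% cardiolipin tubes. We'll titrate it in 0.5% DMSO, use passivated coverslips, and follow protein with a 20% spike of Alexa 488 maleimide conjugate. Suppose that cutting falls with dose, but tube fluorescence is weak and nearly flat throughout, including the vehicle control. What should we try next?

You are using a small, chemically altered fraction to speak for the whole pool. That works only if the alteration leaves its behavior intact, and the pool's activity can't establish this, since the unaltered bulk can provide all of it.

In your case, cutting might reflect the unlabeled 80%, while fluorescence reflects a conjugate that hardly binds at any dose. The compound could be removing working scaffolds invisibly, and you would wrongly place its action after recruitment.

Set the inhibitor aside and examine the pure conjugate. Alexa 488 maleimide can virtually eliminate Drp1's stimulation by lipid and can also spoil binding, although probes have not behaved alike in every lab. Give yours ten minutes on tubes, wash, and see whether it remains. Then assay 1 µM with 1 mM GTP at 37 °C, with and without 100 µM lipid as 25% cardiolipin liposomes, next to wild type. Similar rates with and without lipid disqualify it.

Replacements need those tests too, because BODIPY-FL iodoacetamide may cause aggregation even when stimulation survives, and GFP weakens Drp1 at either end. If a C-terminal mEGFP fusion passes, repeat the titration with 0.5 µM fusion and 0.5 µM unlabeled protein.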